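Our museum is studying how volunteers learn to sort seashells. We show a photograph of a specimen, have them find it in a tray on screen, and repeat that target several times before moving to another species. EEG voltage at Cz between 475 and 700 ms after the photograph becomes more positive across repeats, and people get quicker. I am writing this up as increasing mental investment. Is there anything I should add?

You may be watching a negativity disappear. Object photographs can evoke a frontocentral negative slow wave that diminishes on repetition, mimicking a growing late positive component.

Using averaged mastoids, pool the repeats, view Fz, Cz and Pz, and map your window. If it shows sustained frontocentral negativity, report signed Cz means and describe a positive later-minus-first difference as a reduced slow wave. Quantify the earlier N2 (200–250 ms) and N400 (350–450 ms) independently.

What this wave reflects is unsettled. If it matches the N400's distribution and trend, the shells may simply be becoming familiar.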